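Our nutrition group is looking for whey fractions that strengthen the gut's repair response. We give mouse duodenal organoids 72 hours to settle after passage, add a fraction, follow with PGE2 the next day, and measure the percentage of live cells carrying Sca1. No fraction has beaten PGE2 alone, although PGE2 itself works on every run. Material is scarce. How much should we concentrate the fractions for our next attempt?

Keep the concentrations and move the treatment forward. Your settling period uses up the temporary YAP activity that follows passage. Anything that acts by prolonging it could be missed, while PGE2 would go on passing as a control. Add fractions one day after plating, refresh with or without PGE2 on Day 2, and harvest on Day 3 with same-age vehicle wells. Look for a larger fraction effect with PGE2 than without it. This timing dependence is known only for melatonin, so include that at 500 µM to check that enhancement is detectable.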